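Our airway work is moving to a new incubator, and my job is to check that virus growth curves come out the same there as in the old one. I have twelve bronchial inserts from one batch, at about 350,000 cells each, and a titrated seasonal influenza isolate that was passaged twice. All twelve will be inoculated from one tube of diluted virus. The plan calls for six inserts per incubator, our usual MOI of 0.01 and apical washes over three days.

A passaged isolate at 0.01 makes me think of defective interfering particles. They distort a comparison when the groups receive different stocks, such as an isolate and a plasmid-rescued virus, because equal infectious doses can then carry unequal amounts of interfering material. For that job I would run 0.001, 0.01 and 0.1, and distrust a deficit that appeared only above the lowest dose.

Here, though, one tube supplies every insert. Whatever defective particles it contains go equally to both incubators, so there is no difference between stocks to mistake for an effect. Extra doses would spend inserts without helping to answer the question.

I will keep MOI 0.01, which comes to 3,500 infectious units per insert. I will assign inserts at random, keep the inoculum cold and mixed, and wash both groups on the same schedule. After titrating the samples together, I will compare log titers with allowance for repeated sampling and report the difference between incubators with its confidence interval.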